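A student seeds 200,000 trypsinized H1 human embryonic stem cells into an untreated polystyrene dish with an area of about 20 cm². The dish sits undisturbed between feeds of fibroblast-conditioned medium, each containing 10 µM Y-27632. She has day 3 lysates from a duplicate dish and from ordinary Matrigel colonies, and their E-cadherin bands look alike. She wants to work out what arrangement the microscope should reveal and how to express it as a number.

An image reflects two things: whether cells hold each other and whether they hold the surface.

The first depends on Rho activating ROCK, which restrains myosin phosphatase and keeps myosin II active. Continuous Y-27632 interrupts this chain, weakening junctions. At 200,000/20 = 10,000 cells/cm², encounters are also infrequent.

The second depends jointly on surface, medium and drug. Bare polystyrene suggests floating aggregates, yet inhibited cells attach to it in conditioned medium, though not in mTeSR. This premise is empirical and thinly documented, so she should rock the dish and see whether cells stay put. Matrigel would preserve colonies at the same dose.

Weak junctions, sparse seeding and attachment together predict separate cells on the bottom, still able to self-renew.

Junctions can vanish without E-cadherin being lost, so matching bands say little. The measure must count location:

Contact index = Oct3/4-positive cells with linear E-cadherin at shared borders / all Oct3/4-positive cells.

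She should score about 50–100 cells in at least five areas, in three independent experiments, expecting a value well below that of her colonies.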